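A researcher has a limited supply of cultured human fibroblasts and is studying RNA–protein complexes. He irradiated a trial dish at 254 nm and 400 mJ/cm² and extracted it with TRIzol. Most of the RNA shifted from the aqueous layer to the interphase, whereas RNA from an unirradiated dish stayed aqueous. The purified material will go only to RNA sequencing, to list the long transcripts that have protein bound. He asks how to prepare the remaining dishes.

A hasty verdict would reject UV because the cells are scarce, and would change the crosslinker for no benefit. Following how each molecule reaches the interphase shows why his present approach is right.

Let a transcript have n bound proteins, and let each become linked independently with a small probability p. The expected share of those proteins captured is p. This is the likely reason that UV gives poor protein yields, and it is why 0.1% formaldehyde for 10 minutes is preferable when discovering proteins from limited material.

The transcript, however, needs only one or a few links. In the simplest case, its chance of capture is 1 − (1 − p)ⁿ, which approaches one for a long, well-coated RNA. He is sequencing only RNA, so unlinked proteins cost him nothing, and his trial has already shown good recovery of what he will measure. He should proceed with UV.

1. Rinse the cells with cold PBS, remove the liquid, and irradiate uncovered at 254 nm and 400 mJ/cm². Keep an unirradiated dish as a control.
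2. Lyse in 1 mL TRIzol and reserve a portion for total RNA. Add 200 µL chloroform per milliliter, mix, and centrifuge.
3. Keep the interphase and repeat the separation twice with fresh reagent to clear free RNA.
4. Precipitate the interphase with methanol and digest it with proteinase K. Add no RNase, since RNA is the product.
5. Extract again with TRIzol and chloroform, and precipitate the released RNA from the aqueous layer.
6. Treat with DNase, deplete ribosomal RNA, and sequence replicates alongside total RNA. Use the unirradiated interphase, processed in the same way, to judge background.

Transcripts recovered well above that background can be listed as protein-bound. Because capture levels off after a few links, the signal does not count the proteins on each transcript, but his question does not require that count.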